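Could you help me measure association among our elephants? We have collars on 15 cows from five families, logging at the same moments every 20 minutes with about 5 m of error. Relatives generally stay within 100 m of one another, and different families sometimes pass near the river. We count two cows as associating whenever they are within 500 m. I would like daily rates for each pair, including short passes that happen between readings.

Go ahead with a separate continuous-time movement model for each cow. Such fits can strip contacts from close companions when the contact distance is about as small as the location error, because a few metres of smoothing then carries a pair over the boundary. Your radius is a hundred times your error, and relatives sit hundreds of metres inside it, so shifts of that size will leave them associated.

Predict everyone's position on a common one-minute clock, glancing at the offsets from the fixes to confirm that the fits behaved. Mark simultaneous positions within 500 m. Count each 20-minute block once if it contains a marked minute, and divide by the days both collars were working. That puts the result on the same scale as your raw rates.

Use these rates for the network, and map the passes between families. Your main uncertainty is the route walked between readings, so see whether those passes persist under another plausible fit and at radii of 400 and 600 m.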